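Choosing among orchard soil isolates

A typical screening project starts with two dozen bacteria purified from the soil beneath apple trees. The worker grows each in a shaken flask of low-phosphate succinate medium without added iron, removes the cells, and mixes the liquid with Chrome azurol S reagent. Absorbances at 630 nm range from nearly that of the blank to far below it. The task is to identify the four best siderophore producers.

These readings rank performance on succinate only. Either succinate or glucose can make an excellent producer look inactive, depending on the strain. Grow every isolate separately on succinate and on 20 mM glucose, include 5 mM benzoate cultures where practical, and rank by each isolate's highest titer, treating close values as ties.

Low phosphate protects the assay but can sacrifice more than half the yield. Try about 70 mM on several isolates and retain it if titers improve, diluting supernatants and medium blanks fivefold in water before adding reagent.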